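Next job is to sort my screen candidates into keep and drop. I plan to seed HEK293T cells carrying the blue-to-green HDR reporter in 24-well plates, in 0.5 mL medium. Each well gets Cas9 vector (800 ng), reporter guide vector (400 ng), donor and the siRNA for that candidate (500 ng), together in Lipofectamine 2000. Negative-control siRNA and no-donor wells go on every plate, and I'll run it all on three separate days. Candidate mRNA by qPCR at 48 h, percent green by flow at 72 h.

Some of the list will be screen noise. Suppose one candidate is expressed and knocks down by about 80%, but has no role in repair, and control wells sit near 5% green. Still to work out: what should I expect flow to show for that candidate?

Let's start with what turns a cell green. It has to take up Cas9, guide and donor, cut the reporter, and repair it from the donor. Removing 80% of a transcript unrelated to repair leaves that chain intact, so we need to ask whether anything else separates this well from the control.

We might first worry that siRNA competes with the DNA for Lipofectamine. With at least 1.7 µg of nucleic acid per well, delivery could suffer. But the negative-control siRNA, at the same dose, imposes the same burden, so that cost is already built into our 5%.

Next we can check the dose. Taking 500 ng as the siRNA amount, we have roughly 38 pmol in 0.5 mL, or 75 nM. That is high enough for some sequence-specific off-target silencing, which the control wouldn't match. To move us from 5% to, say, 3% or 8%, though, this particular sequence would have to suppress a relevant repair or cell-cycle gene substantially during the short editing window. That can happen across a list, but it isn't the likeliest outcome for any one candidate.

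Finally, could the knockdown change the green fraction through growth? HDR favours S and G2, so a strong arrest would matter. Nothing we've been given suggests one, and a modest change in cell number affects blue and green cells alike, largely cancelling in a percentage.

So we should expect about 5% green at 72 h, a ratio near 1 against the same plate's negative-control siRNA, with ordinary scatter and no consistent shift across the three days. The no-donor wells should sit near zero. The qPCR will show about 20% of the mRNA remaining, confirming that the siRNA worked, and with good knockdown and unchanged HDR, we put this candidate in the drop pile.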